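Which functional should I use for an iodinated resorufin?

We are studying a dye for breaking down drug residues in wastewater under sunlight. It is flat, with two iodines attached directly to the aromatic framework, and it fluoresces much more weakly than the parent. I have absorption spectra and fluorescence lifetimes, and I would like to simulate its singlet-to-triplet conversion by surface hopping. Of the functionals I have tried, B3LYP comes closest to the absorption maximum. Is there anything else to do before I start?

Yes. Find the excitations out of iodine's in-plane lone pairs, and choose a functional that gets their energies right.

Large spin–orbit coupling needs two states that differ in one orbital pair involving perpendicular p orbitals on the same iodine. Two ππ* states in a flat dye fail that test and couple by a few cm⁻¹, whereas an iodine nπ* state and a ππ* state can reach 1,000 cm⁻¹. The nπ* states can therefore matter from 2 eV above S1. They also transfer charge, so B3LYP may place them more than 1 eV too low, and your absorption maximum will not reveal it. Halving a gap roughly quadruples the mixing.

Begin with an ADC(2) reference at the ground-state geometry. Request around ten states of each spin, and keep going until the nπ* states of both iodines and the lowest excitations into C–I σ* orbitals are present. Inspect the orbitals, because your dye also has oxygen and nitrogen lone pairs.

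Next, run your candidates, including hybrids with about half exact exchange, such as BHLYP and M06-2X. Use one triple-zeta basis and iodine pseudopotential throughout, and the Tamm–Dancoff setting intended for the dynamics.

Identify corresponding states by character and record their energies, order, couplings and overlap, Λ = Σ c_ia² ∫|φ_i||φ_a| dr. Here c_ia are normalized excitation amplitudes between occupied and virtual orbitals. Expect roughly 0.15–0.2 for iodine nπ* states and 0.45–0.75 for ππ* states.

Eliminate anything that badly underestimates the nπ* or σ* states, then judge the remainder on both spin manifolds. An S1 overshoot of 0.4 eV or so is a fair price, and B3LYP can still supply the spectrum.

Carry the strongly coupled upper states into the trajectories. Before launching, check energies and couplings on the way to the excited-state minimum, ideally against ADC(2), and along out-of-plane bends, which raise ππ* couplings.

Experience here is limited to iodinated BODIPYs, so trust your own table over any recommended functional, and do not expect a close match.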